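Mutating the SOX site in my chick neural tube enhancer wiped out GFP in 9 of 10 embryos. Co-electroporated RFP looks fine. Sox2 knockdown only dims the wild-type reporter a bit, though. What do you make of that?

Redundancy is the likeliest explanation. Sox1 and Sox3 are also in the neural tube and bind the same motif, so mutating the site blocks all three while your knockdown removes only one.

The knockdown may also be partial or too late, since GFP made early lingers. Stain for Sox2 in RFP-positive cells first, comparing with the unelectroporated side. If plenty remains, knock down earlier or use destabilized GFP. If it's gone, try combined SoxB1 knockdown, scoring at about 24 hours and checking progenitor markers, because premature differentiation could also dim the reporter. CUT&RUN can show which family members bind.

Your mutation might also have hit an overlapping site, so test a second, different substitution in the SOX core. Both could conceivably disable the enhancer by disrupting a local complex, so also delete the site with its surroundings. If all three kill activity, that supports SOX dependence. If the deletion stays active, invert 50 to 80 bp around the site, with and without the substitution. Activity in both suggests disruption. Before dismissing SOX input, especially if inversion doesn't rescue, mutate neighboring sites alone and with your substitution, since the deletion may also have removed a repressor.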